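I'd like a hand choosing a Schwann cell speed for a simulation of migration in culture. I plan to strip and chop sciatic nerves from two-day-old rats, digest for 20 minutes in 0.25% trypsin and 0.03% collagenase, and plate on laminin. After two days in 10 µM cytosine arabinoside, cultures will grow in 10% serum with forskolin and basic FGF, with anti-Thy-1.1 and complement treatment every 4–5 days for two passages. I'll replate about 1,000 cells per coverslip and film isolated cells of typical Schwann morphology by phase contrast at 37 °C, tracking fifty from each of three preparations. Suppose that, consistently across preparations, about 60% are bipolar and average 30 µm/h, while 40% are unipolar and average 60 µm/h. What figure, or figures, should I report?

Two shapes with different speeds raise the question of whether one is a contaminant, most plausibly fibroblasts. For that to be true, at least 40% of your tracked cells would have to be misidentified in every preparation. Cytosine arabinoside kills rapidly dividing fibroblasts, repeated anti-Thy-1.1 and complement treatment removes most survivors, and the few remaining are usually broad, flat cells that your morphology criterion excludes. An occasional mistake could not generate either class, so it is reasonable to treat both as Schwann cells.

The weighted mean is 0.6 × 30 + 0.4 × 60 = 42 µm/h. Used alone, however, it describes neither class and hides a reproducible twofold difference that affects how far the fastest cells spread.

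Report both figures: about 30 µm/h for bipolar cells (60%) and 60 µm/h for unipolar cells (40%), on laminin at 37 °C, with their spread and the variation between preparations. Simulate that mixture, and use 42 µm/h as the population average if the model accepts only one speed.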